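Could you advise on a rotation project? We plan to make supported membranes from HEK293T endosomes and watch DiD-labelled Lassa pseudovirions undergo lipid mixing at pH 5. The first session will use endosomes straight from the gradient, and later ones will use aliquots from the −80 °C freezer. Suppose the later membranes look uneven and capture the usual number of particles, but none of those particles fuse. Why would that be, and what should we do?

Freezing does this. Endosomes kept at −80 °C form misshapen membranes that retain normal docking and lose fusion, so capture counts cannot reveal the damage. Nobody knows the mechanism. Thawed vesicles might spread badly, or necessary lipids or proteins might be harmed, but neither idea has been tested.

Isolate new endosomes and hold them at 4 °C, expecting about a quarter of their fusion activity to go over two weeks. At each session, inspect the membrane and confirm that untreated particles fuse. Replace the stock when the two weeks are up.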